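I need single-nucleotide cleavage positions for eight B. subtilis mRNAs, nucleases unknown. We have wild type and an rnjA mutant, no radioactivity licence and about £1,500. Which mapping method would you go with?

I'd use ligation-based 5′ RACE and sequence the pooled amplicons. It maps ends exactly without knowing the nuclease, and your rnjA mutant should preserve the downstream fragments.

Use two biological replicates per strain. Ligate about 5 µg of DNase-treated RNA to 100 pmol of adapter with T4 RNA ligase 1, overnight at 16°C. Randomised bases at the adapter's 3′ end reduce bias. Reverse transcribe with random hexamers so that one ligation serves all eight genes, then run about 25 to 30 PCR cycles with adapter and gene-specific primers. Aim for products of 150 to 400 bp, tiling primers along the transcript if you have no approximate location.

Include a no-ligase control and an RppH-treated aliquot, where increased signal flags transcription starts. Also pretreat an aliquot with T4 polynucleotide kinase and ATP to recover 5′ hydroxyls, even for targets that already amplify. In rnjA mutants, hydroxyl ends such as EndoA's can be trimmed to ligatable monophosphates, so untreated RNA can place the cut 2 nt or more too far downstream. A kinase-dependent end just upstream is then the likely cut.

Pool the genes for each sample, barcoding the treatments, and use a commercial amplicon service. Four pools plus reagents should fit your budget, but get a quote and pilot one gene first. For a single clean band, Sanger sequencing about ten clones per treatment is enough.

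Fluorescent primer extension with capillary analysis is better for relative abundance when sites are already roughly located, and I'd use it to confirm the key ends. Transcriptome-wide end sequencing becomes attractive if the transcripts are long and need extensive tiling, but would leave little money for validation.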